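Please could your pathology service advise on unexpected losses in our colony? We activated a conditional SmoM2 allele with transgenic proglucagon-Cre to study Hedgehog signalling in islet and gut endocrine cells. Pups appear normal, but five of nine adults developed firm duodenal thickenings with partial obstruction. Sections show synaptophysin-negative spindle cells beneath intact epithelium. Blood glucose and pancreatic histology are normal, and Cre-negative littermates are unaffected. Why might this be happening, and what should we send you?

The likeliest explanation is that your Cre has activated SmoM2 in intestinal mesenchyme. Gut fibroblasts and smooth muscle normally respond to Hedgehog by growing, and BAC proglucagon-Cre labels hormone-negative cells of this kind in villus cores after birth. A few recombined cells could therefore expand into obstructing lesions by adulthood, which fits the normal pups, spindle morphology, intact epithelium and negative synaptophysin. Less likely alternatives are a gastrointestinal stromal tumour or a stromal reaction to signals from recombined endocrine cells.

Please send your existing blocks and slides, plus two or three affected mice, an apparently unaffected carrier and two Cre-negative littermates, by prior arrangement. Animals with signs of obstruction should be euthanised locally. From these, fix opened duodenum including the lesion margin, remaining gut, stomach and pancreas in neutral buffered formalin for 24 hours, and snap-freeze lesion and normal bowel. Include ages, pedigrees and exact strain details, as short-promoter drivers may behave differently.

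We would stain for vimentin, smooth muscle actin, GLP-1, desmin, PDGFRα, KIT, DOG1 and Ki67. The usual SmoM2 allele carries a YFP tag, so anti-GFP staining in the spindle cells would demonstrate direct activation. If that is weak, recombination PCR on microdissected spindle cells is the fallback.

Meanwhile, pause breeding, involve your vet and check carriers daily for weight loss, distension and hunching. For future work, consider an inducible knock-in Gcg driver, validated with a reporter in adult duodenum, including the lamina propria.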